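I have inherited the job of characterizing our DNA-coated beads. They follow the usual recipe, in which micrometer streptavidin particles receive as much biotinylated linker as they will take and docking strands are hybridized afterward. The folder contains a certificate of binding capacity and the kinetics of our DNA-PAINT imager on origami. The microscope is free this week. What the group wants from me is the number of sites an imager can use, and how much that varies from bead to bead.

My starting guess should be hundreds of sites on a 1 μm bead, even though the certificate implies hundreds of thousands. That guess comes from only one product, with no established mechanism, but it tells me not to copy the certificate. Nor should I expect extra linker or sonication to close the gap.

What I need is a tally of individual binding events over each entire bead, which calls for HILO and an astigmatic lens. I'll aim for k_on × concentration × time near one, beginning with 500 pM, 30 minutes and 100 ms frames, and reducing the concentration if spots collide.

Autofluorescence will locate the beads, and DBSCAN will separate their clouds. I'll drop malformed clouds and note how many beads look like background. Detections that continue across frames within the mean lateral uncertainty count once.

To turn events into sites, I'll run kinetic simulations across candidate site numbers with our on- and off-rates, then match each bead's tally. That handles sites sampled repeatedly or never.

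Before sharing the histogram, I want agreement between half and full movies and between concentrations, plus a quiet noncomplementary control. I'll label it origami-equivalent accessible sites, state the on-rate for anyone modeling with it, and make no claim about total DNA.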